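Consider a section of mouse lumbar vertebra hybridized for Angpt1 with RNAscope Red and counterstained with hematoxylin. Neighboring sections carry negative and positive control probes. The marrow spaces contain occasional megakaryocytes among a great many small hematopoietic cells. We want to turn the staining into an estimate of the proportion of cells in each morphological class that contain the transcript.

The customary approach is to count red dots in brightfield, and its flaw is that a dot's visibility depends on the cell around it. To see why, follow the light.

Each detected transcript acquires a speck of precipitate that absorbs some transmitted light. Hematoxylin absorbs light too. Over a megakaryocyte's ample cytoplasm, the speck has good contrast. Over crowded nuclei, it only darkens something already dark. Losses therefore fall mainly on small, weakly expressing cells, and counting more fields cannot remove that bias.

We need a property that distinguishes the speck from the counterstain, and the precipitate has one: it fluoresces. The procedure follows from this.

First, because morphology and signal are best seen in different ways, record each field in brightfield and again through a TRITC/Cy3 filter. No new staining is required.

Second, because weak dots are the ones at stake, expose for them, with an extra short exposure for saturated cells. Use the same settings on the negative probe. Bone and red cells emit light of their own, so distrust anything diffuse or also present in green.

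Third, overlay the images and count fluorescent dots within brightfield outlines. A dot on a shared boundary stays unassigned.

Fourth, because the negative probe defines background, set intensity, size and dots-per-cell thresholds that admit fewer than 1% of its cells. A cell below threshold is "not detected" only if the positive probe demonstrates preserved RNA.

Fifth, score each class both ways. If F cells are positive in fluorescence and M of those were negative in brightfield, the missed fraction is M/F. Repeat with slightly different thresholds. This check is needed because masking has only narrow, qualitative support, and these scoring safeguards are unvalidated.

Finally, present paired images with controls. State the proportion positive separately from brightness, which tracks abundance only loosely after enzymatic amplification. Assigning most lineages will take additional markers.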